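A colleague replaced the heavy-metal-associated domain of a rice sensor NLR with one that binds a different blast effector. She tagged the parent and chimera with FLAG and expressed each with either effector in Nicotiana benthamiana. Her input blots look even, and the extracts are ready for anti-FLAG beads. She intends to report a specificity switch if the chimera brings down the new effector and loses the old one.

Her criterion could reject a successful design. The chimera keeps most of the parent, and those regions may capture the old effector even when the replacement domain cannot bind it and no response follows. She should join the flanking domains to make a domain-deleted receptor, then run all three receptors against both effectors together. The verdict should come from cell death with the helper NLR, alongside no-effector and no-helper controls. An old-effector band that survives deletion, without cell death or binding to the purified replacement, is compatible with a complete switch.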